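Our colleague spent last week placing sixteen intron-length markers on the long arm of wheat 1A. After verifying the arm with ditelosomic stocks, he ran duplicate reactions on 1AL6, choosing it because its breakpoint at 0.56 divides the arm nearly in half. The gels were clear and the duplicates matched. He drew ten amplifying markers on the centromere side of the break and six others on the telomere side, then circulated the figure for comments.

The ten proximal placements are unsupported. Although its chromosome looks truncated, 1AL6 keeps some sequences from beyond 0.61, and duplicates simply detect them twice. The six absences do support distal positions.

He should rescore on 1AL1 (0.17) and 1AL3 (0.61), placing markers retained by both inside 0.17, those retained only by 1AL3 in 0.17–0.61, and those lost from both beyond 0.61. Because the anomaly is thinly documented, he should include several distal controls and verify that each deeper deletion loses everything the shallower ones do. Meanwhile, the ten remain unresolved.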